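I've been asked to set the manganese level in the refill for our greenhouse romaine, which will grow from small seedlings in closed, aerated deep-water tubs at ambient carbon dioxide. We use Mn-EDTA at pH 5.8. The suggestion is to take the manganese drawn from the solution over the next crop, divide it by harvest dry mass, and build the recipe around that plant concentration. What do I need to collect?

I need the plants themselves analyzed. With lettuce in tubs like ours, about half the manganese fed shows up in neither tissue nor water, so the suggested target would be roughly double the real plant concentration. The solution records only give me a ceiling, and the gap differs too much between systems for a standard correction.

I'll dry a few healthy whole plants to constant mass at 80 °C, keeping roots, young leaves, mature leaves and stems apart. Each part's dry mass times its manganese concentration, all added up, gives uptake. Dividing by total dry mass gives a whole-plant concentration on which to base my target.

The refill in mg/L is that target in mg/g times dry mass produced per liter transpired, about 3 g/L for lettuce in our conditions. If my target were 0.06 mg/g, I'd mix 0.18 mg/L.

That formula assumes everything supplied reaches the plants, so tissue can come in under target. They can still have enough, even with no dissolved manganese detectable at harvest. I'll use the calculated level and raise it only if tissue analysis shows deficiency.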